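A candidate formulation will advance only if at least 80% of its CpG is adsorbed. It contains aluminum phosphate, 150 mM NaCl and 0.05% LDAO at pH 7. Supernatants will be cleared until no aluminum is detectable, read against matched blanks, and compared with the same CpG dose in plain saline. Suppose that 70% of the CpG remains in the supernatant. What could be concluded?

Unsettled adjuvant might carry bound CpG into the reading, but the absence of aluminum excludes that. The missing 30% is still a total, and totals exaggerate one contributor when others add to them. Whole-transcript RNA counts likewise overrate a peptide gene when reads, for unknown reasons, crowd its untranslated tail.

Here the extra contributor could be LDAO, which at 0.05% can remove free CpG from clear, neutral saline, probably by precipitation, with or without aluminum. Experience is mixed, so anyone claiming partial binding to this negatively charged adjuvant should first check aluminum-free recovery.

To change our decision, though, the error would have to conceal binding. Against a detergent-free reference, it can only add apparent binding. Adsorption is therefore at most 30%, and no further control could lift it to 80%. Report that upper limit and reject the formulation.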